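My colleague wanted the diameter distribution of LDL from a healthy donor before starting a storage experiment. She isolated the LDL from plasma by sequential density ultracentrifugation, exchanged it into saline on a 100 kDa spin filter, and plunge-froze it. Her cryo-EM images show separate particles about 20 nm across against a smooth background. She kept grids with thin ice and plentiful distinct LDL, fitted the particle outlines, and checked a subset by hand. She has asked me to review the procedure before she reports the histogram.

Most people would select grids with distinct LDL and measure the particles directly, and here that is correct.

That approach fails when plasma itself is concentrated on a 100 kDa filter. Even after washing, the retentate holds immunoglobulins, fibrinogen and residual albumin, whose overlapping images obscure LDL. A good grid of that material shows VLDL and occasional small vesicles, but only putative LDL. A 35 nm size exclusion column clears the protein at the cost of depleting LDL too.

Her LDL, however, was isolated by density before it reached the filter. The bulk plasma proteins were already gone, and the filter merely changed the buffer. The smooth background agrees with this, so she has no reason to label her particles putative or add a cleanup step.

She should go ahead, converting the fitted outlines to diameters with the calibrated pixel size and reporting the histogram with the number of particles measured. Her manual check is appropriate. The result describes the isolated LDL, and the counts should not be presented as a plasma concentration.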